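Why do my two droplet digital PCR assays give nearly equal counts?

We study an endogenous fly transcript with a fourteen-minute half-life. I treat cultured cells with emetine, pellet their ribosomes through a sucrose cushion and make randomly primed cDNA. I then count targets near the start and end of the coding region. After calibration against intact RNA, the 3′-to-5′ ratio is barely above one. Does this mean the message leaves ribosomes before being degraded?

You cannot conclude that yet. Your cells keep making intact transcripts, which score in both assays and pull the ratio toward one. With N intact molecules and F fragments lacking the 5′ target, the ratio is 1 + F/N. A small F/N disappears into assay variation, just as faint fragments get overlooked on a blot.

Reduce N by cutting off its supply. Give actinomycin D at 5 µg/mL for fourteen minutes, then add emetine to 100 µg/mL without washing. Harvest after another ten minutes and pellet as before. During the wait, old transcripts keep entering decay and none replace them. Stay near one half-life, which leaves half the intact RNA, because much longer waits leave little to count.

This timing rests on limited, qualitative blot evidence, so run seven-minute and emetine-only samples alongside, choosing the highest ratio with reliable counts. Cushions also pellet other large complexes, so confirm polysome association on a gradient, and check that actinomycin D preserves the absorbance profile. The enriched ratio will not tell you the normal fragment abundance or decay rate.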